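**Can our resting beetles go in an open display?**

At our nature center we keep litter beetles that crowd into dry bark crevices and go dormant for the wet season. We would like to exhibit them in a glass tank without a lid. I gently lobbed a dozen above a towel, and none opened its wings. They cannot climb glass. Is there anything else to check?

Calling them flightless could leave you with loose beetles, because dormant fliers may ignore being lobbed yet take off to escape wetness. Inside a mesh cage, put about 20 on a wet earthen tile standing half covered in water, away from the tray's edges. The wet surface gives them a reason to go, and the moat makes flying the way out. Any takeoff means you need a lid. The evidence is limited to one darkling species, so if yours stay put, keep them covered and check the setup with active adults.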